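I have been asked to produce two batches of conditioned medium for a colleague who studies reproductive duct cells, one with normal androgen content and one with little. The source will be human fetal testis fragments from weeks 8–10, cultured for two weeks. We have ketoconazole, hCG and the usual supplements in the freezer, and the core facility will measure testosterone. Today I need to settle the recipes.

I should make both batches without hCG or LH. My instinct was to boost the yield with hCG, but stimulated Leydig cells may compensate for a partial enzyme block, leaving me with two similar batches. I don't need the boost to see inhibition, since even second-trimester tissue secretes enough testosterone unaided.

I'll split each fetus's tissue between vehicle and 1 µM ketoconazole, both at 0.1% DMSO in medium with 10% serum. A few separate fragments will get 1 IU/mL hCG to show that they respond. I'll collect all medium every 48 hours and pool it per fragment over 14 days.

Before handing anything over, I'll calculate suppression as 100 × (1 − treated/mean vehicle value from that fetus). At this age I expect to lose about two-thirds. My colleague will also need a control for ketoconazole carryover, and a warning that INSL3, AMH and inhibin B may fall too.

Evidence for masking is thin and labs' results are mixed, so my pilot will compare vehicle and drug with and without hCG.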